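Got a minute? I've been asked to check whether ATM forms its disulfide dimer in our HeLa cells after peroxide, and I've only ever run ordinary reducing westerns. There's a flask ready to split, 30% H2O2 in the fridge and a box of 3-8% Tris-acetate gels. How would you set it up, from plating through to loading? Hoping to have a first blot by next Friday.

Next Friday is realistic. The main changes are to block free thiols with N-ethylmaleimide (NEM) and leave out the reductant. Check today that you have NEM, a total ATM antibody and Tris-acetate running buffer.

Split the flask now, then seed 6 cm dishes on Monday at about 800,000 cells each to treat on Tuesday at roughly 80% confluence. Your peroxide is about 9.8 M, so 10 µL in 970 µL of water gives 100 mM. Make that just before use, and treat with 0, 0.25, 0.5, 1 and 2 mM for 30 minutes in warm medium without serum or pyruvate. If you can borrow diamide, include 500 µM for 15 minutes as a thiol oxidation control.

Rinse with cold PBS containing 20 mM fresh NEM, then scrape into 150 µL of RIPA with 50 mM NEM and protease and phosphatase inhibitors. Leave on ice for 20 minutes, sonicate briefly, spin and measure protein by BCA. Split each lysate into two tubes of LDS sample buffer, adding 50 mM DTT to only one. Heat at 70°C for ten minutes, since boiling can aggregate ATM.

Load 30 to 40 µg per lane with a high-range ladder, putting the reduced set on a separate gel because DTT diffuses. Omit the antioxidant from the buffers. Run at 150 V for about 90 minutes, as the monomer is 350 kDa and the dimer will sit near the top. Keep that part of the gel, and wet-transfer overnight in the cold at 30 V onto PVDF with 10% methanol and 0.02% SDS. Add primary antibody on Wednesday and image on Thursday.

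You want an upper band that increases with peroxide and disappears with DTT. If the monomer fades but nothing appears above it, suspect poor transfer. If nothing changes, probe for phospho-ATM Ser1981 to check that the treatment worked, remembering that DNA breaks also raise it. If it worked but only diamide gives a dimer, and your medium is high glucose, compare cells grown and treated in 1 g/L glucose before calling it negative. Plentiful glucose may speed disulfide removal, though I don't know that it matters for ATM.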